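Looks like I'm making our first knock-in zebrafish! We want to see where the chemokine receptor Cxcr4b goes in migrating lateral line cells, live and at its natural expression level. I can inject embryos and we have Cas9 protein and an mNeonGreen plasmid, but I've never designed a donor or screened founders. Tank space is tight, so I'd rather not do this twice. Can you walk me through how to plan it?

I'd fuse mNeonGreen to the C terminus through a flexible linker of about 15 residues. Cxcr4b fusions there have worked in the primordium, but the tail controls internalisation, so keep it complete. Check ZFIN first, since an existing line could save you months.

Sequence the target in your breeding stock, test three guides near the stop codon, and choose an efficient one cutting within about 10 bases. Build a donor with linker and mNeonGreen immediately before the stop, preserving the native 3′ UTR and silently disrupting the guide site. Start with a PCR donor made using 5′-biotinylated primers carrying 40 to 50 base homology arms. A plasmid with roughly 800 base arms is the fallback.

Inject 1 nl into the cell at the one-cell stage, with about 5 µM Cas9 RNP and 10 to 25 pg donor. Check a sample by junction PCR before committing tanks. Screen by confocal at 28 to 36 hours, expecting faint, mosaic signal, and raise about 50, favouring fluorescent embryos.

Outcross the adults and screen around 100 embryos each, because transmission is often low. Keep two independent founders, and sequence across the whole F1 insertion from outside the arms to exclude errors and concatemers.

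Before expanding, confirm normal primordium migration and neuromast deposition in homozygotes, since a wild-type allele can hide a defective fusion.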